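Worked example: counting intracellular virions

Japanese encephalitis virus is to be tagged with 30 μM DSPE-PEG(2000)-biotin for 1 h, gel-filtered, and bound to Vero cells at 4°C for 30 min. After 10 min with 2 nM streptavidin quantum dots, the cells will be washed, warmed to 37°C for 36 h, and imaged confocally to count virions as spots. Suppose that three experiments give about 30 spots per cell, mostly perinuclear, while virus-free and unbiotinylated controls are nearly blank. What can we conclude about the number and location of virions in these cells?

The obvious reading is that each cell contains about 30 virions near its nucleus, and the blank controls do show that the signal depends on the biotinylated preparation.

However, the dots mark a lipid inserted in the envelope. Fusion, typically within an hour or so of entry, leaves that lipid in the endosomal membrane while the genome escapes. By 36 h, the durable dots will have collected in perinuclear endosomes and lysosomes, often several together, and replication will have produced many unlabelled progeny. Neither control tests for this.

We can therefore conclude only that cells contain about 30 deposits of internalized label. Counting incoming virions requires imaging within minutes of warming, with envelope protein or genome colocalization.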